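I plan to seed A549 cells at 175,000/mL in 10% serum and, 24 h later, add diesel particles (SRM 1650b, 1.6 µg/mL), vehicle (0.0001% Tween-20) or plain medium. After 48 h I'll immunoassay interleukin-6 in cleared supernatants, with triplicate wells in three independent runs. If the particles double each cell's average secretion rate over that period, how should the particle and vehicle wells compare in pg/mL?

Supernatant concentration reflects secretion per cell, cell number, time and recovery, so a doubling carries through only if the other factors match.

Toxicity could reduce cell number in the particle wells alone, but erasing the effect would require halving the average viable population. A dose of 1.6 µg/mL, roughly 0.5 µg/cm² at ordinary medium depths, is low for A549 cells in serum, and substantial killing is unlikely.

Adsorption of interleukin-6 to soot would also fail to cancel. However, the particles offer roughly 1–2 cm² of surface per mL, enough for under a microgram of protein, against several milligrams of competing serum protein. Losses should be slight.

Finally, interleukin-6 made before dosing remains if the medium is not replaced, adding equally to both groups and compressing the ratio. With roughly daily cell doubling and steady baseline secretion, the three days contribute about 1, 2 and 4 units. The ratio is then 13/7, or about 1.9, and slightly less if confluence slows growth.

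The particle wells should therefore read about twice the vehicle wells in pg/mL: close to 2-fold with fresh medium at dosing, or roughly 1.8-fold without it. Vehicle and plain medium should read alike.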